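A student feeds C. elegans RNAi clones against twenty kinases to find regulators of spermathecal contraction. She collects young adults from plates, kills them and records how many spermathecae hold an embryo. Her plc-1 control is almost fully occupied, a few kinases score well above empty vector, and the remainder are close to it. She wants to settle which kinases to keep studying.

**1. Which decisions can she make from the counts?**

She can advance genes with raised occupancy or embryo fragments, although high occupancy may reflect slow, successful transit. She cannot yet discard the others. A knockdown can look normal in freely moving worms and still fail most transits once they are immobilized, perhaps because body wall contractions help empty a weak spermatheca. Larger counts would not reliably reveal this.

**2. What should she do with the remaining kinases?**

She should film them, taking paralogs and pathway partners of hits first and calling unfilmed genes unresolved. She mounts live young adults on 5% agarose pads with 0.05 µm polystyrene beads and records one of the first three ovulations, ideally the first, at one frame per second until exit or for 30 minutes. DIC should suffice, and GCaMP adds calcium information.

Each transit is classed as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open. Entry time runs from the start of entry to distal neck closure. Dwell time runs from neck closure to valve opening and can be negative. Exit time runs from valve opening to closure behind the embryo. Unfinished transits must be reported as failures, because timing only successes hides defects.

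**3. When can she drop a gene?**

She picks the smallest failure rate p that matters and chooses n animals so that the chance of missing it, (1 − p)^n, is acceptable. For p = 0.3, ten animals give about 3%. Any abnormality calls for ten or more. Identically mounted controls must almost always succeed, or the mounting needs fixing. She compares failures by Fisher's exact test, compares timings, and reports both assays. A gene is dropped only if both look normal, and even then knockdown may have been incomplete.

Hits found only by filming are "defective under immobilization." Such misses are known from just one gene, and sensitivity to mounting remains a possible explanation.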